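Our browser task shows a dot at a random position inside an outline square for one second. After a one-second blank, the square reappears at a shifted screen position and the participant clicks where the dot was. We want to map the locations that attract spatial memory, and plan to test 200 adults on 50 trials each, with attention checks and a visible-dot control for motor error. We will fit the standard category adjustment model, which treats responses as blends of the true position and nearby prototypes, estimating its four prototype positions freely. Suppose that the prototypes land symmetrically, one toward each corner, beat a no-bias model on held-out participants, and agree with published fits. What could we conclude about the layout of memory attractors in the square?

Each trial gives us a dot position and a click, and the difference between them is an error vector. Those vectors become attractor locations only through the model, so we need to separate what the clicks establish from what the model supplies.

Motor error could imitate a memory bias, but it should also appear when the dot is visible, so our control covers it. Remembering screen coordinates is another possibility, but shifting the square makes that strategy unhelpful and detectable. Noise is a small worry too. We will have 10,000 trials, or about 100 per cell on a ten-by-ten grid, giving standard errors around a tenth of the response scatter, somewhat more once we allow for participant differences.

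The number of prototypes is harder to defend, because we free their positions but fix their count at four. Imagine that memory really has eight attractors, with a pair flanking each corner. The fit would probably put one prototype between each pair, where no attractor exists. Attraction along the edges or diagonals could be compressed into four points in the same way. Since the square is symmetric, all these layouts could yield a symmetric answer. They could also beat a no-bias model on new participants, because capturing only part of the bias is enough to win. Agreement with published fits adds little if those fits impose the same count. Four attractors may be right, but the supposed results could occur either way.

We could therefore conclude that memory has a reproducible bias that is summarized by attraction toward four cornerward locations. We could not conclude that there are exactly four attractors, or that they sit at the fitted points, and we can be confident of that limitation. Before claiming a layout, we should estimate a smooth map of the error vectors without fixing any prototype count, see where they converge, and test whether that map predicts held-out participants better than the four-prototype model does.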